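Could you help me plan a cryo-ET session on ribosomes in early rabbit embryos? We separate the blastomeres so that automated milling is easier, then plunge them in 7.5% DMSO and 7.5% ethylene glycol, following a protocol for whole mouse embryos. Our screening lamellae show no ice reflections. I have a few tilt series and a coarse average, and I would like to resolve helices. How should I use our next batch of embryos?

Spend that batch finding the lowest cryoprotectant concentration that vitrifies your cells. Your recipe was meant for an 80 µm specimen. Any surplus weakens the contrast between ribosomes and solvent and makes alignment less accurate, yet leaves the ice looking perfect.

1. Measure your cells. Mouse blastomeres of 35 µm vitrify reliably in 2.33% of each agent, roughly a third of your dose, but incompletely in 1.75%. Rabbit cells may be larger and need more.
2. Bracket that value, for example with 1.75%, 2.33%, 3.5% and 5% of each, keeping 7.5% as a reference. Raise the concentration in steps.
3. Spread the cells well apart before blotting, because close neighbours vitrify worst.
4. Mill several cells per condition, inspect their interiors for crystalline ice, and adopt the lowest dose that is consistently vitreous.
5. Compare contrast at equal lamella thickness and defocus. Plot 1/d² against ln N, with d the resolution and N the particle count. The slope is 2/B, and a smaller B means better data.

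The gain from cryoprotectant alone has not been established, so let that comparison guide your booking.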